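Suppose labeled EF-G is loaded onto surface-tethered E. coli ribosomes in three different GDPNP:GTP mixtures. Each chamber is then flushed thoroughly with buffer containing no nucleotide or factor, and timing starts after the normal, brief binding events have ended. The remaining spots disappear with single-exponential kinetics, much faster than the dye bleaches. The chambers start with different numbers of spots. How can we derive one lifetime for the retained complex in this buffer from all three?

Let chamber j start with Nⱼ complexes, each leaving at rate kⱼ. The expected number remaining is Nⱼ exp(−kⱼt).

If GDPNP and GTP were both in solution during observation, the rates could not be assumed equal. EF-G escape depends on the free nucleotide mix, likely through exchange of analog for GTP, and stalls can lengthen severalfold with the analog's share. Here the flush removes free nucleotide before timing begins. The loading mixture sets Nⱼ, but every retained complex decays in the same buffer, so kⱼ = k.

Exponential decay has no memory, so time spent bound before the clock starts does not matter. A departure at time t contributes k exp(−kt) to the likelihood. A spot still present when recording ends contributes exp(−kt).

With D departures and total observed bound time T, including the spots that never leave, the log likelihood is

ln L = D ln k − kT.

Setting its derivative to zero gives k = D/T, so τ = T/D, with a standard error of about τ/√D. Pool the three chambers and report T/D as the lifetime in nucleotide-free buffer.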